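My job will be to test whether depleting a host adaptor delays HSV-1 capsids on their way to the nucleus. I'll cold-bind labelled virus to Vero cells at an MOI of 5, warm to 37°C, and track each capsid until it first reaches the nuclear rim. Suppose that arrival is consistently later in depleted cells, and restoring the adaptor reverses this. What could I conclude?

I'm aligning one event and timing a later one, so I should ask what lies between. Variable intermediate steps can undo a common start. For HSV-1 gene expression, much scatter survives even synchronized nuclear entry, probably arising inside the nucleus. That is why expression time courses benefit from 39°C and an MOI around 20.

For that scatter to reach my data, though, my endpoint would have to follow genome delivery. My clock stops at the rim. Transport will have its own variability, which the tracks measure directly.

I could conclude that the adaptor promotes timely arrival, through entry or transport, with the rescue arguing against an off-target effect. I'll keep the MOI at 5, bind for an hour at 4°C, wash cold, and compare arrival times at 37°C as planned.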